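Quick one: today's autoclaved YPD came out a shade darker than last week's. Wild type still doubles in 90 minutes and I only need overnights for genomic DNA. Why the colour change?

It's almost certainly a little extra Maillard browning, where glucose reacts with amino groups in the peptone and yeast extract during autoclaving. The shade depends on total heat exposure, so a slower cooldown, a smaller volume per bottle or a longer wait in the hot autoclave will do it. A new lot of peptone or yeast extract can also shift the colour.

With wild type doubling in 90 minutes, the medium is fine, so go ahead with your genomic DNA overnights. Just blank any OD readings against the same batch.

If you'd like a consistent colour in future, autoclave the yeast extract and peptone in 900 mL of water, then add 100 mL of separately sterilised 20% glucose once it has cooled.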